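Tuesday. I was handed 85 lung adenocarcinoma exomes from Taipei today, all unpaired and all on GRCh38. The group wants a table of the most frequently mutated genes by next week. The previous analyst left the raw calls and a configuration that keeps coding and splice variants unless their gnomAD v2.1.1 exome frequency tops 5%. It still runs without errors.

That rule keeps everything the old release never listed, potentially including alleles most Taiwanese people carry. My table could end up ranking polymorphisms. I'll normalize, label unmatched frequencies as unknown, and drop whatever tops 5% in any ancestry-matched source: current gnomAD exomes or genomes, ExAC, 1000 Genomes or Taiwan Biobank. Newer exomes alone might drop a quarter more. That figure has little backing across pipelines, so I'll try both releases on these calls and work out 100 × (new removed − old removed) / old removed. Without paired normals, the remaining mutations stay provisional.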